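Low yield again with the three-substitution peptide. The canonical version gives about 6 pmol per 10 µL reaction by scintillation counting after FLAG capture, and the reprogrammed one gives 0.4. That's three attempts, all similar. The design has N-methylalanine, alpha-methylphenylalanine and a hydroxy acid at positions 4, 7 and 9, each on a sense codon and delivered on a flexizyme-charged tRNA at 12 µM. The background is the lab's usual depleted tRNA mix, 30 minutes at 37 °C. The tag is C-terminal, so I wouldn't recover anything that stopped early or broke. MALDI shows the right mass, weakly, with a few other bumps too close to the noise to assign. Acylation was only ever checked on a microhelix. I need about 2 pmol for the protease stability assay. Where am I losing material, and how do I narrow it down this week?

My best bet is alpha-methylphenylalanine, which can both charge poorly and couple slowly, so stalled chains drop off. Slow coupling of N-methylalanine comes next, then hydrolysis of the backbone ester. Whatever the cause, 100 µL at your present yield gives about 4 pmol, so scaling up should cover the assay.

To find the loss, run the three single substitutions beside the canonical and triple versions, filling the other positions with flexizyme-charged natural residues. Include one reaction with all three natural residues delivered that way. If that is also low, suspect the tRNAs or their handling. Meanwhile, check acylation on the real tRNAs, using periodate oxidation and elimination if an acid gel won't resolve it.

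For poor charging, try a longer time course on ice, keep pellets acidic, and dissolve them just before use. If charging is good, raise the offending tRNA to 25 to 50 µM and EF-Tu to about 20 µM, and try 60 minutes. A tRNA body that binds EF-Tu more tightly is the next step. If the singles are all fine, space the substitutions further apart if you can.

Ester cleavage would leave a tagged fragment starting at residue 9, so look for that mass among your bumps. Keep capture cold, brief and near pH 7, and include a no-protease control in the assay, since the ester can break unaided.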